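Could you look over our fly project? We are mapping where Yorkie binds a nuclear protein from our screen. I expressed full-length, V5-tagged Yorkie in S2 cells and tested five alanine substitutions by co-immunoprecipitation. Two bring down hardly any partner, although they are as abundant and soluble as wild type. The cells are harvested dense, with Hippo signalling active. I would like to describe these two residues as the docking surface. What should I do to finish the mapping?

First find out whether those substitutions switch Yorkie off. Warts inhibits Yorkie by phosphorylating S168, and a distant mutation that increases this phosphorylation could reduce binding while expression and solubility look normal.

1. Confirm the numbering of S168 in your isoform.
2. Build each of your five substitutions with S168 intact and with S168A. Including wild type and S168A alone, that makes twelve constructs. This pairing matters most.
3. Precipitate them side by side and blot for V5, partner and phospho-S168. The S168A lane is your negative control for the phospho-antibody.
4. Divide partner and phosphorylation signals by precipitated V5. Judge singles against wild type and doubles against S168A, since releasing inhibition may itself improve binding.

If a substitution raises phosphorylation and S168A restores its binding, it probably acts through regulation and is not essential for docking. Partial rescue allows both roles. Failure on both backgrounds supports a contact once you have excluded misfolding.

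Evidence for this indirect effect comes from another protein, so let these blots decide whether it applies to Yorkie.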